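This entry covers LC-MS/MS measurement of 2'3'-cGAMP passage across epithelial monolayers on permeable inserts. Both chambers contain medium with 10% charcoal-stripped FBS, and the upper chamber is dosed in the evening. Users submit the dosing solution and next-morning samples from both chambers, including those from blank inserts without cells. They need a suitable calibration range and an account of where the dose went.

1. Calibrate and dilute for survival of the whole dose. Stripped FBS can lack ordinary serum's cGAMP-hydrolyzing activity despite retaining most protein, so assuming decay risks overshooting the range.
2. Sum concentration × volume across both chambers and divide by the amount dosed, because transport alone lowers the upper concentration.
3. Confirm nearly complete recovery in blank inserts for every lot, since the evidence covers only one product.
4. If only monolayers lose cGAMP, retest with an ENPP1 inhibitor, because cells or residual ordinary serum can supply that enzyme.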